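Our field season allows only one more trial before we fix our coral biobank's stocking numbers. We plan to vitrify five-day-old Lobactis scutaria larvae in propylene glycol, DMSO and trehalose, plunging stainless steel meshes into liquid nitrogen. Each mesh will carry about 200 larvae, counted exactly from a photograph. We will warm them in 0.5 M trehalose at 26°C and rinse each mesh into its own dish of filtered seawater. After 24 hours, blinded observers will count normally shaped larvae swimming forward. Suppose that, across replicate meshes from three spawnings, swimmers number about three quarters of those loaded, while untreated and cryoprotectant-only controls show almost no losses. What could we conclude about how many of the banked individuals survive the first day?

The ratio of swimmers to larvae loaded measures survival only if each swimmer represents one original larva. The photograph fixes the denominator, and separate dishes prevent exchange between meshes. Larvae left stuck to the steel would lower the ratio, but they would also be unavailable after real storage, so that loss is fairly counted.

Dying larvae can keep beating their cilia for a while, which could inflate an immediate score. Requiring normal shape and forward swimming after 24 hours removes most of that concern for a first-day endpoint. Cryoprotectant toxicity is similarly addressed by the nearly intact control group.

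The number of bodies in the dish can nevertheless change overnight. Vitrified material is brittle, and thermal stress on a steel mesh, followed by osmotic swelling and rinsing, can break larvae apart. Coral planulae are ciliated over their surface and heal readily, so pieces can close their wounds, round up and swim as smaller, normal-looking larvae. One individual could then be counted twice or more, while dead neighbours disintegrate and leave little trace. From 200 loaded, 150 swimmers could mean 150 intact survivors, or 90 intact survivors plus two pieces from each of 30 others. The second case represents only 60 percent of the original individuals, with 45 percent intact. Neither control undergoes cooling and warming, so neither tests for this breakage. Blinding and three spawnings would reproduce the bias faithfully.

The result would therefore establish a yield of about 75 swimmers per 100 larvae loaded, but would not establish that three quarters of the individuals survived. That limit is certain, whereas the extent of fragmentation is unknown and could be small. In the remaining trial, photograph each dish immediately after rinsing and at 24 hours, comparing body sizes with the controls to identify fragments. Also isolate a random sample of full-sized larvae in single wells straight after warming, scoring each well once. Base stocking on the fraction recovered intact multiplied by their first-day survival.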